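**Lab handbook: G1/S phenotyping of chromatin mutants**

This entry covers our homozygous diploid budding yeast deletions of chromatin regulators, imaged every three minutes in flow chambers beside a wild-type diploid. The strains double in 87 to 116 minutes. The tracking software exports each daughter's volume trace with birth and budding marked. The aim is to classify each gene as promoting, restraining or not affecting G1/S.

1. Sort daughters into shared birth-volume bins, because smaller newborns normally stay longer in G1.
2. Report the mean across bins of mutant minus control median G1 duration, because size-matched timing scarcely changes over 86–124-minute doublings. Lengthening suggests that the gene promotes G1/S, and shortening that it restrains it.
3. Never classify on added volume alone. Slow growth lowers it, which imitates a missing inhibitor or cancels out a delay.
4. Overlay control curves of duration against birth volume from carbon sources bracketing the mutants' rates. They should coincide, and this empirical rule needs checking locally.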